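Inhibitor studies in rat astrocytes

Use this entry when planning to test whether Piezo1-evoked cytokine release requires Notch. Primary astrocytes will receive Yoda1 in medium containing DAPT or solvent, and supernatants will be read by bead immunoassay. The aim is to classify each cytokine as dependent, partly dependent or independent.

1. Check calcium before classifying partial losses. DAPT applied with 0.5 µM Yoda1 lowers the calcium response of static human cardiac microvascular endothelium, by a provisional estimate of 30%. Whether astrocytes share this effect isn't established.

2. Match your release assay's doses and timing, so that the check applies. Load 2 µM fura-2-AM for an hour, wash for 30 minutes and record a one-minute baseline before stimulating. Integrate the baseline-subtracted 340/380 ratio for each inhibitor and solvent, with and without Yoda1.

3. Try 5 µM GI254023X alongside DAPT. This ADAM10 inhibitor suppresses Notch1 cleavage without measurably altering calcium in the endothelial cells. Verify both points in astrocytes.

4. Leave cytokine values uncorrected, because release need not be proportional to calcium.

5. Classify with the traces in hand. If DAPT preserves calcium, weaker stimulation is unlikely. If it lowers calcium, score a cytokine as pathway-dependent only when a calcium-sparing blocker reduces it too. Enter losses confined to DAPT as inconclusive, since reduced calcium might explain them.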